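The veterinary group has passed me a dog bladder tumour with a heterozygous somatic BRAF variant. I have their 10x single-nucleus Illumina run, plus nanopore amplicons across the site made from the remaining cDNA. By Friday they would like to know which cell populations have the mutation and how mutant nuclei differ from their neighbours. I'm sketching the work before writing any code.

My instinct is to match barcodes and take consensuses, but that can label far too many nuclei mutant. I'll also call genotypes strictly, from molecules whose barcode and UMI Illumina recorded for BRAF. Those calls decide which populations are carriers. The looser calls just add power for expression tests inside those populations, provided both sets agree in direction. Should immune cells stay mutant, I'll get their DNA checked before dropping them. Even microglia in cortical dysplasia aren't an agreed negative, so I shouldn't assume I have one here.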